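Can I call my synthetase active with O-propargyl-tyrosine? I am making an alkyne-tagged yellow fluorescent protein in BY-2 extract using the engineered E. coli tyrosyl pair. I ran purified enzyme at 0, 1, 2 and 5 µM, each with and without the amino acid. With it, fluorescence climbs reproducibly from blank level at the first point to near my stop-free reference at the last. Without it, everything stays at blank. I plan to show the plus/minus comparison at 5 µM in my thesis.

Yes, go ahead with that figure. Such a comparison misleads when the extract itself charges the suppressor tRNA with the analogue, as BY-2 appears to do with 4-azido-phenylalanine. Fluorescence then depends on the amino acid whether or not the added enzyme works. Your series, however, begins at 0 µM, and that point is dark even with propargyl-tyrosine present. The signal therefore needs your synthetase. Subtract the blank, divide both 5 µM readings by the blank-corrected reference, and present them as evidence of activity under these conditions.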